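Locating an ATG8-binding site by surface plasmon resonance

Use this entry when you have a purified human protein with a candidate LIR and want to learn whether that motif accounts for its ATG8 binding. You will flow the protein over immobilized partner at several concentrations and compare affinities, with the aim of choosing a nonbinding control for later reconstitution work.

1. Purify wild type, a 0/+3 double-alanine mutant and a −1 through +8 deletion, where 0 is the aromatic residue. Two substitutions may be insufficient.
2. Measure each against all six human ATG8 paralogs, subtracting a reference surface. LC3B alone can mislead: in pull-downs from overexpressing human cells, alanine-substituted LMX1B loses LC3B binding strength while four paralogs bind nearly normally. Your purified protein needs its own comparison.
3. Adopt the mutant that greatly weakens every wild-type interaction. If both do, take the smaller change. If neither does, test another site.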